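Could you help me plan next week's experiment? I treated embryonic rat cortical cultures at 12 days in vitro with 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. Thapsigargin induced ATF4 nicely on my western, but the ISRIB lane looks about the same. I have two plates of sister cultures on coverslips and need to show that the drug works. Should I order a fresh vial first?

Keep the vial for now. At these doses, cortical neurons can retain nearly all their ATF4 while ISRIB partly restores translation, so your blot cannot establish failure.

Divide the coverslips among vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus 2 µM GSK2606414. This PERK inhibitor should lower ATF4 strongly, showing that suppression is possible.

Most importantly, measure protein synthesis in individual neurons. After five hours, give 50 µM homopropargylglycine in methionine-free medium for 30 minutes and detect it by click chemistry, including a cycloheximide control.

Stain other coverslips for ATF4 and MAP2 at about 6 and 24 hours. Score background-subtracted nuclear ATF4 separately in neurons and their MAP2-negative neighbors, where ISRIB should suppress it. Test your vial in parallel on HEK293 cells, which should also lose ATF4.

For each readout, calculate the fraction reversed as (stressor − stressor with drug)/(stressor − vehicle). Partial translation recovery with little ATF4 reversal means the drug works selectively. Evidence for this pattern is limited and labs disagree, so let these measurements decide for your cultures.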